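A brain imager would naturally assume that a link between low spinal fluid protein and high white matter diffusivity is secure once the usual risk factors are adjusted for. But large ventricles may both dilute the protein and contaminate the scan. Generally, adjustment can leave an association untouched because it misses the trait that feeds the measurements.

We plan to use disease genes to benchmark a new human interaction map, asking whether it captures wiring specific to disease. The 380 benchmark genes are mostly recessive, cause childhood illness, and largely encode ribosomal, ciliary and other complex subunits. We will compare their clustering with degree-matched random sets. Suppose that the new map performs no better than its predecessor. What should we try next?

This benchmark compares groups that differ in more than the advertised respect. Wherever an uncontrolled trait lifts a score, the group richest in it wins.

- **The apparent link:** protein with diffusivity there, disease with clustering here.
- **The insufficient adjustment:** risk factors there, degree here.
- **The overlooked trait:** ventricle size there, membership of dense complexes here.

Both maps may therefore score well just by recovering complexes, and we could credit them with disease-specific information that neither holds.

Disease genes pile up in functions with distinctive network positions, even in systematic screens and after degree matching. Rerun the benchmark against non-disease sets of equal functional composition. A single covariate won't serve, because genes have multiple annotations. Count genes under several dozen broad process terms, draw 380 controls, and swap members whenever the summed squared count difference drops. Obtain 1,000 independent sets per map, and compare the clustering excess that each map retains.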